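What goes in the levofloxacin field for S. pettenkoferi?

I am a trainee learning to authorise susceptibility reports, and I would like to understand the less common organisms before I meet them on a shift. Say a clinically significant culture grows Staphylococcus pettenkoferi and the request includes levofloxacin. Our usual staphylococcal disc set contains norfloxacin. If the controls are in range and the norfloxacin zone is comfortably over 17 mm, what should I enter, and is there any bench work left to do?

Most people would take the norfloxacin pass as excluding resistance and authorise the report. For this species you still need a levofloxacin MIC, because resistant S. pettenkoferi isolates can pass that screen. Most isolates give matching results, but zones normally run to around 36 mm, and a resistant one can sit in the low to mid 20s, well clear of 17. Good controls do not remove this risk.

Start by establishing the identification with MALDI-TOF. Subculture the isolate twice on trypticase soy agar with 5% sheep blood, at 37°C for 48 hours, then make a 0.5 McFarland suspension in 0.9% NaCl. Set up levofloxacin broth microdilution, with the norfloxacin disc on Mueller-Hinton agar in parallel. Write down the diameter in millimetres as well as whether it passes.

The MIC decides the report. Anything above 1 mg/L is resistant. Values above 0.001 and up to 1 mg/L are susceptible at increased exposure. Should you get a resistant MIC next to a passing disc, you can recheck with a levofloxacin gradient strip.

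You may be tempted to save work by running MICs only when the zone looks small for the species. Such a zone is a warning, but that selection rule has not been validated. One possible explanation for the misses is that naturally large zones leave room to shrink without crossing the cutoff. Another is that norfloxacin is poor at detecting some kinds of resistance, so the zone might hardly change. The MIC catches the resistance under both.

You don't mention your supplier. The misses occur in European clinical isolates with Bio-Rad discs under EUCAST v15.0, so assume other discs need the same precaution.

Leave the levofloxacin field pending, set up the microdilution however wide the zone is, and enter the category that the MIC gives you.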